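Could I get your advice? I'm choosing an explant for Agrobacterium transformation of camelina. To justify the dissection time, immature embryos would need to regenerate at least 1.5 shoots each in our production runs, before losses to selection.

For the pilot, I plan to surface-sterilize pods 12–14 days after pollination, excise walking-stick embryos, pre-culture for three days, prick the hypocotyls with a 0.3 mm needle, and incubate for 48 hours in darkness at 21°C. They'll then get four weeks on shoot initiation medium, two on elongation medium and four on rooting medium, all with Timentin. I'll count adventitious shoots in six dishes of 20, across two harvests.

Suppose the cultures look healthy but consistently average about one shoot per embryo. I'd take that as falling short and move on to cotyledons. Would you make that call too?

An average of one shoot per embryo would justify switching only if the pilot matches production or sets a ceiling on it. Several handling steps could depress the count. Sterilant can injure young tissue, but the pods shield these embryos, and healthy cultures argue against serious damage. Needle wounds kill some cells while prompting others to divide, and ticarcillin in Timentin can break down into compounds with auxin-like activity. However, pricking and Timentin would both be used in production, so their effects belong in the estimate. The same holds for embryo age and the dark incubation.

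The remaining difference is Agrobacterium itself. As described, the 48-hour incubation is a mock co-cultivation with no bacteria. It is tempting to assume that infection can only reduce regeneration through browning and stress, so that a sterile pilot gives the best case. Yet the bacteria do more than deliver DNA. They provoke defence and wound responses at the very sites where adventitious shoots arise, and they can alter the local hormone balance. Even disarmed strains can release auxin, and some nopaline-type derivatives retain a gene outside the T-DNA for making the cytokinin trans-zeatin. In responsive embryonic hypocotyl tissue, those signals could increase the number of shoots initiated.

Hormones in the initiation medium might mask that contribution, and infection could equally prove harmful. Still, the gap is only half a shoot per embryo, or one extra bud on every second explant, which is small enough for a changed wound response to close. Consistency across dishes and harvests would establish the uninfected yield without settling the infected one.

Moving to cotyledons on that result would therefore risk discarding a usable explant. The one change is to add embryos inoculated with the production strain under production co-cultivation conditions, grow them with Timentin but without selection, and apply the 1.5 threshold to that group. Whether infection will raise the yield enough is uncertain, but it is fairly clear that the sterile pilot cannot rule it out.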